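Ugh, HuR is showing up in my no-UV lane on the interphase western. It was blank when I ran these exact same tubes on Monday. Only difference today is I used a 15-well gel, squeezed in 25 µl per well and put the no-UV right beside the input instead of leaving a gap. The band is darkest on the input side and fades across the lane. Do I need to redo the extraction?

No, keep the extraction. This is almost certainly spillover from the input lane. The same tubes were clean on Monday, the band fades away from the input, and 25 µl is at or beyond the capacity of many 15-well mini gels. HuR in the sample itself would run evenly across the lane.

Just rerun the same tubes:

1. Use a 10-well gel, or stay around 10 to 12 µl in the 15-well. Keep the UV and no-UV volumes equal.
2. Leave a lane between the input and no-UV sample, filled with 1x sample buffer so the lanes run straight.
3. Flush the wells, check that the dividers are intact, and load slowly with gel-loading tips.
4. Load the input last and start the run promptly. If its band was very strong, dilute it three- to fivefold so a small spill matters less.

Compare at an exposure where the UV band looks like Monday's, since a longer one can reveal faint background that was always there. If an even band persists with the spacer, suspect that some input got into the no-UV tube, and try an untouched aliquot before extracting again. Most likely the lane will be blank, and you can use that blot for the figure.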